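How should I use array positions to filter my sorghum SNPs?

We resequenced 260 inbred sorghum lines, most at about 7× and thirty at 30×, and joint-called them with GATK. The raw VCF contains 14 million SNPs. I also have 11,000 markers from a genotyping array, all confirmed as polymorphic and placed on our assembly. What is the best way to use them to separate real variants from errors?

The natural first move is to hand all 11,000 to VariantRecalibrator as training and truth. But it learns from your reads at those positions, and a real SNP can still be badly mapped or strand-biased. Such markers teach it that artifacts look acceptable. A 99.9% tranche then lowers the cutoff until only about eleven markers are lost, letting similar-looking errors through across the genome.

Clean the list first:

1. Extract the marker records from your raw VCF, annotations included.
2. Drop any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Check those limits against your distributions and count what remains.
3. Use the survivors for both training and truth, with a prior of 13.
4. Recalibrate the unfiltered callset and apply the 99.9% tranche.

Support for this is limited and indirect, so also run plain hard filtering and recalibration with the full list. Set aside SNPs common to all three, then see which remainder best matches the PCA clusters and linkage disequilibrium decay of stringently filtered calls from your 30× lines.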